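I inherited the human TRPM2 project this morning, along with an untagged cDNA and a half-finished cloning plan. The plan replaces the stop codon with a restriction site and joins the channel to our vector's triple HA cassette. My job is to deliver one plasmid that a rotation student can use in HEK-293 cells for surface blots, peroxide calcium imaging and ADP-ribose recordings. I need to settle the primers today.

If I let translation run through all three repeats, I should expect almost no peroxide response and much smaller ADP-ribose currents. The channel would still appear at the surface, so a blot would falsely reassure me. Cutting back to one HA largely restores function. I will therefore write one in-frame copy, followed at once by a stop, into the reverse primer ahead of the cloning site, then sequence the clone. I cannot assume it fully matches wild type, so I will image and patch it beside untagged and mock cells before handing it over.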